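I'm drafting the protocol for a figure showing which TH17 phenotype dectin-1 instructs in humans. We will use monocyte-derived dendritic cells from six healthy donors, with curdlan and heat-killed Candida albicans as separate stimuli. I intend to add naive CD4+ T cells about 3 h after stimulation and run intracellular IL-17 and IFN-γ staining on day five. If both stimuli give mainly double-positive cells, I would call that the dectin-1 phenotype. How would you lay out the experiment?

The most important change is to prime the dendritic cells for 48 h. With either stimulus, your 3 h schedule will put about three quarters of IL-17+ cells in the double-positive gate, while 48 h will put only about a fifth there. Agreement between curdlan and Candida would be false reassurance, since both would share the same short priming. Dendritic cells at that stage yield mostly co-producers because they contribute too little active TGF-β to keep IFN-γ in check.

Here is how I would run it.

1. Split each donor's dendritic cells. Start one portion on each stimulus 48 h before co-culture, and start the control portions 3 h before.
2. Wash every portion the same way and combine it 1:1 with naive T cells.
3. Set up four conditions per stimulus: 48 h priming alone, 3 h priming alone, 3 h priming with 20 ng/ml active TGF-β1 in the co-culture, and 48 h priming with 5 µg/ml anti-TGF-βRII in the co-culture.
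4. After five days, restimulate and stain. Plot total IL-17+ frequency and, separately, the fraction of IL-17+ cells expressing IFN-γ, so readers can distinguish the size of the response from its composition.
5. Use reporter cells to follow active TGF-β, which should be undetectable in the first hours after stimulation and present by 24 h. Don't substitute an ELISA of acidified supernatant, because it reads total TGF-β, and stimulated and resting cells look alike by that measure at 24 h.

The TGF-β1 addition is the test to make before attributing double positives to either stimulus. It brings the 3 h value down to about a fifth. Receptor blockade confirms the dependence from the other side, taking the 48 h value up to about two thirds.

It remains unresolved which interval is closer to a real infection, so frame the figure around primed dendritic cells in culture. Make the 48 h result your main panel, show the 3 h control and its reversal beside it, and write the priming time into each conclusion.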